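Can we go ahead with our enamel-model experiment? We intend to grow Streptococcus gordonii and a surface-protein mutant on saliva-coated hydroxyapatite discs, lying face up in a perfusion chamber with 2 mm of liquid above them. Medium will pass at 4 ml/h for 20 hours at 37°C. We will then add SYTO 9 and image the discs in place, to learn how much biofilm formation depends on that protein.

Not quite yet. Your readout tells you that cells are at the surface, while your question is whether they are bound to it. Where bound and unbound things share a space, counting the occupants overstates binding and blurs differences. Simulations of calcium at membranes have this problem: free and lipid-bound ions sit at similar depths, so models that bind very differently can yield much the same depth profile.

With upward-facing discs and slow perfusion, I suspect that settled chains of streptococci will be your unbound occupants. They would pad the mutant's biomass and make the protein seem less important than it is. Whether that happens in your chamber needs checking.

Add a period of faster flow before imaging. Calibrate it on spare wild-type discs, increasing the rate until drifting chains are gone and retained biomass is steady, with established colonies unharmed. Use that rate and duration for every disc, with complete medium at 37°C. Since the discs are opaque, use a fluorescent reporter to compare fields before and after. A larger proportional loss from the mutant would support my suspicion. Finally, check viability with propidium iodide, and count residual clumps as biofilm only if they are both attached and alive.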